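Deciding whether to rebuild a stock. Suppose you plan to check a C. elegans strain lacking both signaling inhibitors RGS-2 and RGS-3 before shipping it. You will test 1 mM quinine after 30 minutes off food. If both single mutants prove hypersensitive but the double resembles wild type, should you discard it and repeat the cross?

Keep the stock, because that result is expected. In C. elegans, either single mutant avoids 10 mM quinine poorly at 10 minutes off food, then shows normal avoidance and hypersensitivity to 1 mM by 30. The double requires roughly 45 minutes for equal hypersensitivity and 60 for normal strong-dose avoidance. Test fresh animals of all three mutants beside wild type, at both doses, after 10, 30, 45 and 60 minutes. If the double shows the early defect and delayed hypersensitivity, ship it with those doses and times in its record.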